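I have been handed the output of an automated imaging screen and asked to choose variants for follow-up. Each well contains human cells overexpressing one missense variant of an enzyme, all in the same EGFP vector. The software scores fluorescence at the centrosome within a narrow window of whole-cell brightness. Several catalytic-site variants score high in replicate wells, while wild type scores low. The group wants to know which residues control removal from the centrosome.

Most people would rank the variants against wild type and retest the best in fresh clones. But that carries EGFP into every confirmation. It self-associates weakly, and variants that become slightly crowded at the centrosome might get stuck through the tag while wild type escapes. Several catalytic variants could all do this. Our brightness window does not equalize local concentration.

So I will first move the hits and wild type to mCherry, an unrelated monomer, retaining promoter, linker and terminus. I need to verify that the red wild type is functional, then plate both sets at similar expression. My score will be (centrosome − background)/(nearby cytoplasm − background), from mean intensities.

Only variants that beat wild type under both tags, beyond replicate scatter, will go on to transport experiments. I will list the others as likely tag artifacts. Since mCherry is fallible too, any important disagreement gets a small epitope version near native expression.

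I cannot predict how many hits will drop out, because the evidence for this effect is slim. For now I will label the spreadsheet "EGFP fusion accumulation."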